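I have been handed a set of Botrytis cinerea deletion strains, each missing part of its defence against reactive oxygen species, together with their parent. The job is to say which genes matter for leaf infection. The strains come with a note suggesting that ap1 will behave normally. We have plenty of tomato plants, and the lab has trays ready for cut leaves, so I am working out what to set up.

I cannot settle this in those trays. Detached tomato can hide most of a defect that shows on attached leaves elsewhere, and ap1, despite its reputation, can be attenuated on most hosts. I will inoculate all strains simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis, using ungerminated conidia, five plants per host and three runs.

At 48–60 hours I will record lesion frequency, subtract droplet area from infected area, and divide by the parent's mean for that host and run. My model needs strain, host and strain × host, accounting for run and plant. A supported interaction means reporting each host separately.

To implicate host ROS, I also need Arabidopsis with impaired RBOHD activation. The parent benefits there too, so I will calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants). A confidence interval above one supports preferential rescue, provided independent transformants agree and unstressed germination and growth are normal.

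Evidence for the host ranking is thin. Before blaming tomato itself, I should compare its attached and detached leaves.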